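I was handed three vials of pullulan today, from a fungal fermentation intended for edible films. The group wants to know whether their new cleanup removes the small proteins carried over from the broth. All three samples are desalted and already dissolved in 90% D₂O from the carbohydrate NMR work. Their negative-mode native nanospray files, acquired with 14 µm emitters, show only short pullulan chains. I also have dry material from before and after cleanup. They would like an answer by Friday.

I first need to know whether these conditions could have shown protein at all. D₂O can all but wipe out peptide and protein signals in negative mode, while neutral polysaccharides like pullulan carry on, as do RNA and extremely acidic proteins. Moderate acidity is no protection. The likely cause is sodium adduction dividing the signal among many peaks, and desalting doesn't rule it out. Adding salt to H₂O wouldn't be a valid imitation, so I have to change the solvent itself.

1. I'll dissolve the dry materials in H₂O, which is the essential comparison, and in about 10, 25, 50 and 90% D₂O. Concentration and emitter size stay fixed. The crude material should tell me where the protein peaks lie.

2. I'll record positive and negative spectra from the same emitter without retuning, and replicate every condition.

3. For each component and polarity, I'll divide the strongest peak's signal-to-noise in H₂O by its value in D₂O. Losing about half could simply reflect isotope broadening. I'm looking for a much larger fall in negative mode than in positive mode.

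4. I'll count sodium adducts, which sit about 22/z apart, or 21/z where sodium replaces deuterium. If they multiply as the negative signal falls, I'll attribute the loss to the solvent.

5. I'll revisit the original vials with roughly 1 µm emitters, then try ammonium acetate and in-source activation around 100 V, adjusted for our instrument. I expect only some signal back, and activation could separate any complexes.

6. I'll list the components found across both solvents and polarities. Components can mask one another in H₂O too, so amounts need an independent measurement, such as quantitative NMR.

Knowledge of this effect rests on a few analytes, mostly in unbuffered water, and the mechanism is unsettled. My solvent series will show whether it applies here, but I won't turn the losses into correction factors. For now, I'll tell the group that protein removal is unconfirmed.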